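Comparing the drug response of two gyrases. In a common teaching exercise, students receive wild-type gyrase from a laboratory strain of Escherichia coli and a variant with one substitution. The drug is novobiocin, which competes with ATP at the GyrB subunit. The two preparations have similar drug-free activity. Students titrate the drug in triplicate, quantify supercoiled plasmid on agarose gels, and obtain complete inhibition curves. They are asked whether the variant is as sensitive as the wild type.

Compare the two IC50 values at the same ATP concentration, because ATP competes with novobiocin and shifts its apparent potency. Keep enzyme, DNA and incubation time matched as well, and work where product formation is still proportional to time.

Express each lane's activity as a percentage of that enzyme's drug-free control. Fit activity = 100/[1 + (c/IC50)^h], where c is drug concentration and h is the Hill slope. Calculate IC50(variant)/IC50(wild type), with a confidence interval from the replicates. A ratio close to one, with a narrow interval, indicates retained sensitivity. A ratio clearly above one indicates reduced biochemical sensitivity.

Half-maximal concentrations can mislead when the drug is a poison, such as a fluoroquinolone, which works by stabilising enzyme-DNA cleavage complexes. A variant may then be inhibited normally while forming very few breaks, so its maximal drug-induced cleavage must also be measured. Novobiocin, however, is a catalytic inhibitor that blocks ATP use and does not work by trapping cut DNA. No cleavage plateau is needed here, and the ordinary IC50 comparison answers the question.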